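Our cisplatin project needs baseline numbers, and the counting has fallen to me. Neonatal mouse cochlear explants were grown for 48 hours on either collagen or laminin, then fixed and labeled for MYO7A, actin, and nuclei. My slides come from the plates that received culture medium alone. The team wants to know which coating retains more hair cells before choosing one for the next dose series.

Can I trust MYO7A to show me the surviving cells? It becomes unreliable after heavy cisplatin exposure, such as 500 μM for a day, when intact hair cells can go almost dark, probably because protein synthesis is inhibited. That staining largely returns a day after the drug is removed, and survival in such samples has to be read from phalloidin and nuclei.

These explants only ever saw medium. They had no cisplatin or other translation inhibitor, and in untreated tissue the marker count should match the structural count. The ordinary MYO7A count is the right measurement.

I'll have the slides coded, choose equivalent basal-turn segments away from the cut ends, and count MYO7A-positive inner and outer hair cells separately. Dividing each count by its segment length in micrometers and multiplying by 100 gives cells per 100 μm. I'll average the segments within each explant, then compare coatings, keeping track of which explants came from the same pup. There is no reason to request a washout group or further staining, so I can start this afternoon.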